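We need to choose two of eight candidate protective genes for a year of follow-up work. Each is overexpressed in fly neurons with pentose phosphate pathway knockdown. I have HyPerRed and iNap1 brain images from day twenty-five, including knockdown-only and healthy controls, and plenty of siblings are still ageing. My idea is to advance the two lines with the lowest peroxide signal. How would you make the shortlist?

Establish that the sensors work in each line before ranking anything. Weeks of impaired redox metabolism can extinguish them more than ageing does. Your dimmest line could be badly stressed, while a protective gene could preserve fluorescence and rank last. Support for this effect is only qualitative and its cause is unproven, so darkness cannot rank stress either.

1. Inspect your existing images. Protection should lower HyPerRed and raise iNap1 excited at 405 nm, relative to knockdown alone. A drop in both is a warning.

2. Sample every genotype at several ages, from about day five to day twenty-five. Include sensorless brains for background and, if possible, an insensitive reference fluorophore.

3. Make responsiveness the condition for using any imaging result. Give permeabilized iNap1 brains 100 µM cumene hydroperoxide followed by 40 µM NADPH. Give HyPerRed brains 600 µM peroxide followed by 10 mM pyruvate. Adjust these larval starting conditions as needed. Rank only at ages when all groups are visible and respond, and record how many brains per line are unmeasurable.

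4. For usable samples, take R as sensor over reference and compute (Rbaseline − Rmin)/(Rmax − Rmin) from the challenge extremes. A result near one suggests saturation. With a Kd around 2 µM, iNap1 can stay bright despite depletion. Check pH separately.

5. Fix siblings now for the late comparison. Stain for 4-hydroxynonenal and divide by N-cadherin in the same defined region. This reports lipid damage regardless of sensor survival. Confirm that it separates knockdown-only from healthy brains before using it to rank candidates.

6. Score neurodegeneration, including knockdown flies fed 0.36 mM ascorbate and 0.46 mM α-tocopherol to test whether antioxidants rescue it.

Advance the two genes that best reduce both late damage and degeneration, using validated imaging as supporting evidence.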